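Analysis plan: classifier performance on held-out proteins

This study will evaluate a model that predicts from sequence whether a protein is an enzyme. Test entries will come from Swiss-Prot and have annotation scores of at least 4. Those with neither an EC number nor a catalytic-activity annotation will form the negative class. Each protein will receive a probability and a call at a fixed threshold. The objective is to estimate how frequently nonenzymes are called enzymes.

Because annotation scores reflect the amount of annotation and cannot certify the absence of catalysis, we will audit the entire negative class before interpreting any rate.

An analyst blinded to predictions will retrieve names, families, EC and reaction fields, Gene Ontology terms, qualifiers and cautions from the latest release. Ordered rules will identify inhibitors, pseudoenzymes and noncatalytic subunits before any enzyme-like name is accepted. Entries will be graded "enzyme" for explicit catalytic annotation, "likely enzyme" for name, family or tentative evidence, "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and "uncertain" otherwise. The analyst will read examples of each grade and refine the rules before unblinding.

The primary table will give each grade's size, mean probability and proportion flagged. The overall figure will be described as positive calls among proteins lacking enzyme annotation. We will also report the rate for supported nonenzymes, both alone and pooled with uncertain entries, since they may be easier cases.

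Enrichment of calls in the two enzyme grades will be taken to suggest label error. That conclusion will remain provisional, because annotations inferred from homology can share the model's mistakes.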